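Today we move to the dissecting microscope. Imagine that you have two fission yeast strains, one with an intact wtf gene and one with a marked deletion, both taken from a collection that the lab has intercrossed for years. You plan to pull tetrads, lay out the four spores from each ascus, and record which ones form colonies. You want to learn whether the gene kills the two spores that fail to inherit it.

Before you pick up the needle, sequence that gene's closest paralogs in the two strains you will actually mate. Start with those that make only antidote, and include imperfect matches. Use primers in unique flanking DNA, read each whole gene and the target, and align the alleles with the reference, each other and the driver. Look hardest at the last exon and the repeat counts.

Why bother, when the strains are relatives? In any of those past crosses, gene conversion could have given a paralog enough driver sequence to neutralize its poison. Spores inheriting that copy live. If both parents carry it, you can get four healthy colonies per tetrad from a perfectly good driver. Dissection shows you who survived, but it cannot tell you which antidote saved them.

If you find a suspect, switch to verified stocks or delete it in both parents, then compare tetrads with and without it. That comparison matters because resemblance does not prove suppression. Direct laboratory evidence is thin, and we do not know how frequently this happens.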